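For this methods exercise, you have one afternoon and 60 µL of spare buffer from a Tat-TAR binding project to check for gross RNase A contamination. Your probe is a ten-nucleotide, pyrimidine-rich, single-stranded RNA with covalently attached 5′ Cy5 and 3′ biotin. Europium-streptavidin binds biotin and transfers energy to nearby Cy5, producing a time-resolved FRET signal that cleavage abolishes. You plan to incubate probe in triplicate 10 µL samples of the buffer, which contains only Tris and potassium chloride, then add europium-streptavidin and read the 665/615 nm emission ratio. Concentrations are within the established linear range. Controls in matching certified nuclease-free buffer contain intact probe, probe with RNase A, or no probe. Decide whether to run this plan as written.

Your assay depends on the enzyme being able to cut the probe, and on cutting being the only likely reason for signal to fall, so those are the things to examine.

RNase A is known to cleave after pyrimidines in single-stranded RNA and to need no divalent metal. Your probe is therefore a suitable substrate, and Tris with potassium chloride is a workable medium. Salt or pH could slow the reaction, but the RNase A control in matching buffer would reveal a serious problem. Could the cut pieces stay together and keep transferring energy? That might happen with a stable hairpin such as TAR, but a short unstructured strand has nothing to hold its fragments together.

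The buffer's origin raises another possibility. Tat is very basic and could bind the probe, shielding it or disturbing the signal, while TAR could compete as a substrate. However, your buffer contains neither. It also has no chelator to strip europium and no free biotin to block streptavidin, so there is no evident route to a false loss of signal.

Geometry could matter if Cy5 sat too far from the donor, but ten flexible nucleotides should be within transfer range, and your intact and no-probe controls measure the available window directly. Streptavidin might obstruct cleavage of so short a substrate, except that you add it after the incubation. Excess probe could conceal partial digestion, but you are working within the established linear range.

That leaves scope and supplies. Another ribonuclease could give the same drop, though that would equally make the buffer unfit for RNA work. A trace of enzyme could escape an afternoon's incubation, but you are only asking about gross contamination. Triplicates use 30 µL, leaving half your sample, since the controls use separate buffer.

I am confident the plan answers your question, so run it as written. A ratio matching intact probe argues against gross contamination, and a fall toward the digested control indicates ribonuclease activity.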